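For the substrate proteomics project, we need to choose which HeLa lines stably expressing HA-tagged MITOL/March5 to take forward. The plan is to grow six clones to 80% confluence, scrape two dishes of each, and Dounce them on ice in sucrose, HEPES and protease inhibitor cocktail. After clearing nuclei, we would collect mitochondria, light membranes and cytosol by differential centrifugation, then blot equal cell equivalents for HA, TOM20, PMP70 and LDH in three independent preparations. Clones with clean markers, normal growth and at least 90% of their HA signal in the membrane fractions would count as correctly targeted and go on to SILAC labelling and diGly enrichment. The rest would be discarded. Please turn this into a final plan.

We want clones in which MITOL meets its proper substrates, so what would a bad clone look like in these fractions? It might show soluble HA, although protein in the ER or in aggregates would still pellet. Before discarding anything, we also need to know what a good clone looks like in the same assay. That answer rests on limited experimental observations of this protein and cannot be worked out from its structure. Tagged MITOL often gives a substantial cytosolic band after detergent-free homogenization, even when microscopy places it on mitochondria. Clean markers give no warning, because TOM20 can stay behind. The ATPase p97 may keep extracting MITOL in the homogenate, though that remains a suggestion.

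So we will drop the 90% cutoff and judge location in intact cells, staining all six clones for HA with TOM20 and PMP70. Those with normal growth and mitochondrial HA, allowing a minor peroxisomal pool, will proceed to SILAC and diGly enrichment. Fractionating one imaged clone immediately and again after its homogenate has stood will show whether soluble HA accumulates after lysis. A supernatant band alone will disqualify no clone.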